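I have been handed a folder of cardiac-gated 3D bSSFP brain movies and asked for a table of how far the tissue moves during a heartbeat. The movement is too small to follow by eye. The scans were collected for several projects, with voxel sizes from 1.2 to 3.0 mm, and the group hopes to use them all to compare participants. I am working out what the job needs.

Movement smaller than a voxel still changes brightness near edges, which shifts the local phase of spatial filter responses. I can therefore use phase-based optical flow.

My instinct says big voxels will average motion down. But the estimator divides temporal phase change by spatial phase gradient, and beyond about 1.8 mm it can overestimate, even with matched matrix and smoothing. Fluctuating tissue and fluid mixtures may be responsible, though that is untested.

So my first job is sorting by acquired resolution. I will compare only scans sharing one voxel size between 1.2 and 1.8 mm.

I will pad those to one matrix, apply a six-orientation complex steerable pyramid, and retain cardiac harmonics one to four in the phase changes Δφ. Then I will minimize Σ W·A²(∇φ·u − Δφ)² over orientations and the two finest levels, with amplitude A and a Gaussian window W of σ = 6 mm, converting displacement u to millimetres.

The evidence supplies no correction factor. Before adding other resolutions, I need one volunteer scanned at each, with differences judged against scan-rescan variability.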